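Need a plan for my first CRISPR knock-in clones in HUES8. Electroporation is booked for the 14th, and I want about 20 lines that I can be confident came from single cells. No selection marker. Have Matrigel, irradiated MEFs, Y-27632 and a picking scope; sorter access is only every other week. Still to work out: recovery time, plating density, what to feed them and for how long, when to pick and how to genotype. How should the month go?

I'd recover the cells as a pool, then sort single cells into 96-well plates, which gives better evidence of clonality than picking. Book the sorter for 4 to 10 days after the 14th. Expect genotypes in about a month and frozen stocks two weeks later.

1. Beforehand, test for mycoplasma and validate your PCRs on parental DNA.
2. On day 0, electroporate about a million cells and plate into one or two Matrigel wells of a six-well plate in mTeSR with 10 µM Y-27632. Withdraw the inhibitor after 24 to 48 hours and feed daily.
3. Around day 3 or 4, measure knock-in in a sample by amplicon sequencing or droplet PCR, and freeze spare cells. At 10% efficiency, 20 positives means screening at least 200 clones. At 1 to 2%, optimise and repeat.
4. The day before sorting, seed MEFs at about 20,000 per cm² on gelatin. Allow eight to ten plates for 200 clones, assuming 20 to 30% survival.
5. Pretreat with Y-27632 for an hour, dissociate with Accutase, strain, and sort live singlets through a 100 µm nozzle. Use 100 to 150 µl of KnockOut Serum Replacement medium with 10 ng/ml FGF2 and Y-27632. CloneR2 is worth buying to improve survival.
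6. Leave them for three days, then half-feed every other day without inhibitor, and daily once colonies grow. Mark wells with exactly one colony at one week.
7. At 10 to 14 days after sorting, split into duplicate Matrigel plates, one for DNA and one to maintain or freeze.
8. Screen both junctions with one primer outside each homology arm, then sequence across the locus, including the second allele. Check donor copy number and confirm apparent homozygotes, since deletions can mimic them. Karyotype the keepers.

If the sorter falls through, plate 500 to 2,000 strained cells per 10 cm MEF dish, track isolated colonies, and pick around ten days later. Subclone the positives, because picked colonies can be mixed.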